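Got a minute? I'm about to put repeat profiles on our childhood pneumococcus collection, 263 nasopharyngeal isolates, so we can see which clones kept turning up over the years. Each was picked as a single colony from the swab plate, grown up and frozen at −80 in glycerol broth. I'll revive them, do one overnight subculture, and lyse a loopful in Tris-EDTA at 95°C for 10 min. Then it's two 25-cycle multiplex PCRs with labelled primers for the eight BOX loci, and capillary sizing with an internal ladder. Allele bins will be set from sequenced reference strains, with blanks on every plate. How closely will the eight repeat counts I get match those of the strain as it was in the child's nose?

The thing that could separate the two is a gain or loss of repeats while the isolates are growing in the lab, so it's worth counting how much growth they get. Yours have had the swab plate, one expansion before freezing, revival and an overnight subculture. That's roughly a hundred generations at most, with nothing dividing at −80.

BOX repeat units are about 45 bases long and don't slip nearly as readily as short repeats. Even at a generous assumed rate of one change per 10,000 divisions at each locus, only around 1% of the cells would differ at a given locus by the end. You're also lysing a loopful, so the PCR reports the majority allele. A variant would have to take over the culture or happen to found a colony you picked, and your handling offers little opportunity for either. It would take prolonged serial passage, especially through single colonies, for drift to become a practical concern.

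On the measurement side, a whole repeat is a large step for capillary sizing, and your internal ladder and bins from sequenced strains should make the counts unambiguous.

So expect an exact match at all eight loci for all or very nearly all of the 263 isolates. Each profile will represent the strain you picked from that child's swab, and you can go ahead and use them to follow which clones recur over the years.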